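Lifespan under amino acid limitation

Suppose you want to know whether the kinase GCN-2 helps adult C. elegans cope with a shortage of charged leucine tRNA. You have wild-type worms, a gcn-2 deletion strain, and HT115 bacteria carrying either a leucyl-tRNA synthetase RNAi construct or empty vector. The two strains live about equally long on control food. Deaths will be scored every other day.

The most important choice is the strength of knockdown. A protective pathway can probably buffer only partial loss of an essential enzyme, so the usual 1 mM IPTG may kill both strains equally fast and conceal the mutant's sensitivity.

Grow the bacteria overnight in LB with 50 µg/mL ampicillin and 10 µg/mL tetracycline, then subculture with ampicillin alone. Induce pilot cultures at 0.1, 0.25 and 1 mM IPTG, holding density and induction time (2–4 hours) constant. Initially match plate IPTG to each culture, and feed from late L4.

Choose a dose that shortens wild-type life by roughly 15–20%. A loss near 40% can erase the difference. Although 0.25 mM is a sensible start, it rests on limited evidence, and each clone needs its own pilot.

Run both genotypes on RNAi and identically induced empty vector, ideally at two doses. Compare treated groups by log-rank test, and compare their fractional losses, 1 − (mean lifespan on RNAi / mean lifespan on vector). Confirm similar knockdown by qRT-PCR. If both strains die early together, reduce induction before dismissing GCN-2.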